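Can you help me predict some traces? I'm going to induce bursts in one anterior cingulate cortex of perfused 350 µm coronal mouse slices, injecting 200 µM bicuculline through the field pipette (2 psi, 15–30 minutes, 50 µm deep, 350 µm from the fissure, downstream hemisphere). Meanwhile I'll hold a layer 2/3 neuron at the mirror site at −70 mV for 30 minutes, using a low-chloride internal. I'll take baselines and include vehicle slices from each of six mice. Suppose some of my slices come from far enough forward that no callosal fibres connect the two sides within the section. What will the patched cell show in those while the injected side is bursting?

Your patched cell needs a route by which the bursts can reach it. In those forward sections the medial cortices are separated by the fissure, and the axons that linked them in the animal have been cut. Local recurrent circuits can still sustain bursts on the injected side, but cannot deliver synaptic input to the other.

The remaining route worth considering is the drug. Vehicle slices control for pressure and fluid, but not for stray bicuculline, so that error would not cancel. Your cell is about 700 µm from the pipette, and 15–30 minutes is long enough to diffuse that far. However, you have a tiny source just 50 µm below a continuously washed surface. Most of the drug escapes into the bath, and the concentration in the tissue falls steeply over a few hundred micrometres. The fissure adds a gap, and the flow carries escaped drug away from the patched side. You would need roughly micromolar levels there to weaken inhibition appreciably, and more to provoke bursts. My rough estimate is that you will be well below that, provided the perfusion is steady and not recirculated.

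The recording conditions do limit what a quiet trace means. With low internal chloride, −70 mV is close to the GABA-A reversal potential, so inhibitory currents will be small or invisible. That won't conceal propagated excitation, because glutamatergic currents have about 70 mV of driving force.

You should see an essentially baseline trace, with a steady holding current and scattered small inward spontaneous EPSCs, much like that cell's own baseline and vehicle slices from the same level. There should be no large compound currents or synaptic barrages locked to the field bursts, and a burst-triggered average should be flat apart from any tiny, zero-latency electrical pickup. Analyse these slices separately as anatomical negative controls, since pooling them would understate propagation in the connected ones.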